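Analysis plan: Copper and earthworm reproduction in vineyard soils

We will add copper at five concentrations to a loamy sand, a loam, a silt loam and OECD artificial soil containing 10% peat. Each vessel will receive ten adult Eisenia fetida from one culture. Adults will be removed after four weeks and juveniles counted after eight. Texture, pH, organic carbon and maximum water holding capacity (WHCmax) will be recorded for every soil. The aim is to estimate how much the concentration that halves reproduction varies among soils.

All comparisons will be made at pF 1.6 (−40 hPa). A common percentage of WHCmax would confound soil with water availability, because different pores produce different suctions. Artificial soil reaches pF 1.6 near 55%, while natural soils can require roughly 65–80%.

Targets will be fixed before dosing. Sieved soils will be packed as in the vessels, with dry bulk density and retention from pF 0 to at least 2.5 measured in triplicate. We will fit van Genuchten curves, or bimodal curves where these fit poorly, and calculate:

Gravimetric target = volumetric water content at pF 1.6 × water density ÷ dry bulk density.

Targets above 60% of WHCmax will stand. Copper will be mixed into air-dry soil, and vessels wetted individually to limit compaction, with residual water and dosing solution included in the total. Worm-free vessels will be checked after two days, and water content held within 10% of target. We will watch aeration in the loamy sand, which may approach saturation.

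Is this certain to work? It equalizes suction and gives valid E. fetida controls across these textures, but it is not certain to improve reproduction. Given suitable soil and food, the worms might do just as well at 60%.

To examine this, each natural soil will have eight untreated vessels at 60% and eight at pF 1.6, alongside artificial soil, sharing one worm batch and food. More juveniles at pF 1.6, beyond replicate scatter, will mean that 60% is too dry for that soil. Fewer juveniles, or both groups falling far behind artificial soil, will prompt checks of aeration, compaction, pH and contamination. A tie will leave the design unchanged, since moisture may alter copper uptake.

Severalfold differences in toxicity remain possible at equal suction. We will estimate each EC50 against its own soil's controls and report between-soil ratios, with confidence intervals, from the pF 1.6 series.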